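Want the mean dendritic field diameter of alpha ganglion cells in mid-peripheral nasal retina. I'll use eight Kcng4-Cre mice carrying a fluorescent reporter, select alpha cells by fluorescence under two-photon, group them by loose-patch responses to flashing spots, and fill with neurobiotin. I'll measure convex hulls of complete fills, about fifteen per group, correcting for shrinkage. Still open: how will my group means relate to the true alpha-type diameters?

Alpha identity here rests on Kcng4-Cre expression, and a Cre reporter marks any cell that has ever expressed the recombinase. Could labelled non-alpha cells distort a mean, or make up a spurious group?

They would have to be common among the recorded cells and also pass for alphas. The line's labelled ganglion cells are predominantly alpha cells. It also labels some bipolar cells, but these lie in another layer and will not be mistaken for spiking ganglion cells. Every measured cell also comes with a light response and a complete fill, so the large soma, stout axon and broad, monostratified arbor of an alpha will be visible independently of the transgene. A whole group of some other type would be conspicuous.

An occasional intruder would do little. As a rough illustration, one 200 µm cell among fourteen 300 µm cells lowers the mean by about 7 µm, or 2%. Assuming a cell-to-cell standard deviation of roughly 40 µm, the standard error for fifteen cells is already about 10 µm. Stray labelling is too minor to change the answer.

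The group means should therefore be good estimates of the true alpha-type diameters in mid-peripheral nasal retina. Sampling one region controls the variation in size across the retina, complete fills avoid truncated arbors, and the shrinkage correction restores the living scale.

Expect four groups, On-sustained, On-transient, Off-sustained and Off-transient, with means of very roughly 300 µm. Convert each hull area to an equivalent-circle diameter, 2√(area/π), and report each mean with a 95% confidence interval that accounts for cells sharing a mouse. On the assumed spread, each mean should fall within roughly 20–25 µm of its true regional value.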